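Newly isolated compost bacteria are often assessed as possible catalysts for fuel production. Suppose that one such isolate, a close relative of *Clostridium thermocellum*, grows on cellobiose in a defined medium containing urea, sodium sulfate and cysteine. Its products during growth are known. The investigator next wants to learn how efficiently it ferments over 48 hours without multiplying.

Try sulfur limitation first, keeping urea, dropping sodium sulfate and supplying only 0.01 g/L cysteine. Withholding nitrogen could make a good isolate look poor, since in *C. thermocellum* it halts fermentation after roughly a day. Allow about one doubling, then measure from the density plateau. Calculate yields and rates from the cellobiose actually fermented, subtracting half a mole from consumption per mole of glucose released. Give rates for successive periods, as they tend to fall. Other species may respond differently, so check that growth stops while products continue accumulating on day two.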